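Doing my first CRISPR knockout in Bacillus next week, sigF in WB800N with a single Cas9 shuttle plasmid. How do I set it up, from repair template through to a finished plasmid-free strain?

Check the marker first. The usual vector, pJOE8999, uses kanamycin, which WB800N's neomycin resistance can defeat. I'd use a spectinomycin version (100 µg/mL), after confirming that your host is sensitive. These settings assume that backbone, with mannose-inducible Cas9 and a temperature-sensitive origin.

For the repair template, join 700 to 1,000 bp from each side of sigF, leaving a few codons at each end in frame and keeping the upstream spoIIAB intact. Choose two 20-base guides beside Cas9 PAMs inside the deleted region, so edited cells escape cutting. Build one plasmid per guide, using BsaI for the guide and SfiI for the template, and sequence both.

Transform naturally competent cells with about 1 µg, preferably prepared from recA-positive E. coli because multimers transform much better. Select at 30 °C with 0.2% mannose for up to two days. If nothing grows, select without mannose and induce afterwards. Restreak and screen a dozen colonies using lysozyme-treated cells and primers outside both arms, with the parent alongside.

To cure, streak without antibiotic at 50 °C, then again at 42 °C, and patch for sensitivity. Confirm loss by cas9 PCR. Avoid bla or ColE1/pUC origin primers, because WB800N carries both sequences on a pBR322-derived plasmid in its chromosome. Your vector could also integrate there, so discard clones that retain cas9. If none cure, consider the markerless seven-protease deletion strain KO7, which lacks these sequences.

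Sequence across the deletion and freeze two independent clones promptly, since sigF mutants cannot sporulate and survive poorly on old plates. Allow two to three weeks, including cloning.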